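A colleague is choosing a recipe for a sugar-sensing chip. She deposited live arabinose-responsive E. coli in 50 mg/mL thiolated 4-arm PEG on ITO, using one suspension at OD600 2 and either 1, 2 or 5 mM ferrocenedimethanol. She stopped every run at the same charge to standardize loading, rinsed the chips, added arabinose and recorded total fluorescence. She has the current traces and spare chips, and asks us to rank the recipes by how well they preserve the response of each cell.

The ranking requires the number of cells on each chip, and equal charge has not standardized that. Below about 2 mM, live E. coli mixtures pass current while forming little gel, even at modest density. At 2 mM, trapping is marginal. Cells probably reduce the oxidized mediator, which cycles back to the electrode without making crosslinks. Extra time helps only when oxidant supply clearly exceeds that consumption. A dim chip could therefore hold a few perfectly responsive cells.

She should establish loading first, as follows.

1. Label about 0.1% of the PEG with a contrasting fluorophore, since cell positions cannot reveal empty gel. Count cells with a marker independent of arabinose.
2. Fix the delay between loading and deposition, because settling changes cell capture without changing thickness.
3. Begin at 5 mM and +0.8 V with cells present, then test 0.5–5 mM for 10–120 s. Extra voltage is unlikely to replace mediator.
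4. Take confocal stacks of rinsed gels. Plot thickness and cell number against Q = ∫I dt separately for each concentration.
5. Compare runs of equal charge, noting mean current density, Q/(area × time). Where charge rises but thickness stays flat, raise the concentration. Gelation with similarly sized inert beads in place of bacteria would point to interference by cells.
6. Adjust time only at concentrations safely above the threshold. At 5 mM, expect around 60 µm in a minute, growing roughly with the square root of time and seldom passing 100 µm.
7. Repeat the arabinose assay on comparably loaded gels, divide background-corrected fluorescence by the cells counted in the same region, and rank those values.

Recipes that make almost no gel should be reported as deposition failures. The diversion mechanism is inferred, and the 2 mM guide covers one formulation and runs up to two minutes, so her own curves should set the working limit.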